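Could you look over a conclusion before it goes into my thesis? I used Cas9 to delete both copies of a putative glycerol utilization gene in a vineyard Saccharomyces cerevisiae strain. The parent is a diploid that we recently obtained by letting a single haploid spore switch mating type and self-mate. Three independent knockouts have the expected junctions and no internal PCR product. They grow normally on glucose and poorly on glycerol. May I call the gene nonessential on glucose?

Knockouts can lose heterozygosity only where their parent's two homologs differ. In a parent with many such differences, editing can make long chromosome stretches homozygous, and a harmful deletion may spare only cells in which that happened. Matching clones can then mislead you, and you would need to compare their genomes with the parent and control edits.

Your parent, however, came from one haploid spore that selfed. Its chromosome sets are essentially identical outside the mating-type locus, so replacing a stretch of one with the other uncovers nothing. You have no reason to map heterozygosity, and the ordinary reading applies.

Go ahead and report the gene as nonessential on glucose, stating the medium and temperature. Show the junction and internal PCRs with the parent as a control, and present replicate growth curves for each clone beside the parent.

For the glycerol defect, do the customary add-back and check that growth recovers relative to an empty-vector control. Suppressors and aneuploidy remain possible, as with any knockout, but nothing you describe points to them.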